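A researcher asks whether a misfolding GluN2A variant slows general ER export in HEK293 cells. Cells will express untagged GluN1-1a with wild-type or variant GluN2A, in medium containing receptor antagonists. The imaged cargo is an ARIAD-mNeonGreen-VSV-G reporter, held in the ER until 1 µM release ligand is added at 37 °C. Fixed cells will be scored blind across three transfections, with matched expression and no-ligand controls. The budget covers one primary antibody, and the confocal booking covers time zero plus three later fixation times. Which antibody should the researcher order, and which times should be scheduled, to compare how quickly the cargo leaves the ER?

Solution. The measurement needed is the rate at which a synchronized wave of cargo leaves the ER. Because mNeonGreen already reveals the cargo, the antibody is best spent on a compartment. An ER marker such as calnexin seems direct, but the ER fills much of a HEK293 cell and crowds around the Golgi, so loss of overlap is insensitive. Surface staining adds later transport steps. Arrival at the cis-Golgi gives a compact, rising signal shortly after exit, which favors GM130.

The release ligand could complicate this if it also acted on the receptors. It dissolves aggregates of the reporter's engineered FKBP domains, which neither subunit carries. Any incidental channel block would add little in medium already containing antagonists, and both groups receive the same dose. The no-ligand controls will reveal unequal leakage before release.

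The antagonists deserve a thought too, since compounds that bind NMDA receptors can stabilize folding as well as prevent toxicity. That might soften the variant's defect. However, withdrawing them would let calcium entry injure cells according to how much functional receptor they express, creating a much worse confound. They should stay in both groups.

Untagged receptors might argue for buying anti-GluN2A instead. Yet cotransfected plasmids largely enter the same cells, and expression is matched. A few cells carrying only reporter would slightly dilute a difference, whereas lacking a Golgi outline would weaken every measurement. GM130 also continues to mark Golgi elements if stress fragments the ribbon.

At 37 °C, disaggregation and export should deliver cargo to the Golgi over tens of minutes, with onward transport draining it later. Two samples should therefore cover the rise, and a third should distinguish delayed arrival from persistent retention.

The researcher should order anti-GM130 and fix at 0, 15, 30 and 60 minutes, comparing the fraction of cellular mNeonGreen inside the Golgi mask, with each transfection as one replicate. This is very likely to resolve any substantial slowing of export.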